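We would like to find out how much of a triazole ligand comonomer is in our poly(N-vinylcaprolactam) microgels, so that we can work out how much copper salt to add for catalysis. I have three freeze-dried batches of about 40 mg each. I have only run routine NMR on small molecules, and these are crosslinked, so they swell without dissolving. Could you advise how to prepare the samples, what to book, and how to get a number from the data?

Ordinary solution proton NMR usually works, because swollen microgels give broad but integrable peaks.

1. Vacuum dry each batch and swell 10 mg overnight in 0.6 mL DMSO-d6, with about 2 mg of accurately weighed trimethoxybenzene. Don't filter.
2. Book 90 minutes per sample at 400 MHz or above, for 128 scans with a 30 second delay.
3. Correct the baseline and integrate the triazole proton (usually 7.5 to 8.5 ppm, watching for amide overlap) against the standard's three protons at 6.1 ppm.
4. Multiply the per-proton ratio by mmol of standard and divide by grams of microgel to get mmol/g.

Rigid cores can make this read low, so cross-check by CHN analysis (5 mg), comparing nitrogen/carbon ratios with ligand-free microgel. Start with 0.5 equivalents of copper, dialyse, and measure what remains by ICP-OES.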